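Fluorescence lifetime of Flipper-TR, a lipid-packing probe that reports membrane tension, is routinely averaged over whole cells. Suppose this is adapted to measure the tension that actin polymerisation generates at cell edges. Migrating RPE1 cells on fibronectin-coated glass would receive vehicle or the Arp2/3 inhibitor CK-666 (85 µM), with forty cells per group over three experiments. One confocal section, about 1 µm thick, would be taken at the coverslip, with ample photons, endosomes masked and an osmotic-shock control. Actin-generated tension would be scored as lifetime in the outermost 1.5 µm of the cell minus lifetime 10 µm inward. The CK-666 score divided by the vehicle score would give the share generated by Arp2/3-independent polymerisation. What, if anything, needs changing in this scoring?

Your photon counts and endosome mask deal with fitting noise and internal membranes, and osmotic shock will show that the probe responds to tension. What remains is whether the two regions you subtract sample comparable membrane.

A lamellipodium is only about 0.1 to 0.2 µm thick, so your 1 µm section collects its upper and lower membranes almost equally. Ten micrometres inward, the cell may well be a micrometre or more thick, leaving mostly the lower, adherent membrane in focus. You would then be subtracting one surface from a mixture of two. Flipper-TR reports lipid packing, which depends on composition as well as tension, and the adherent and free surfaces need not match. If they differed by 0.2 ns, geometry alone would give a score of about 0.1 ns, comparable to the tension signals you might expect. Osmotic shock would not identify that offset.

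Would it cancel in the ratio? An additive offset doesn't, even when constant. Here it is also likely to change, because CK-666 suppresses lamellipodia and alters edge thickness. The score could therefore shift without any change in tension, or stay positive without any contribution from polymerisation. Moving the reference into equally thin cytoplasm would help, but CK-666 cells may offer little of that, and confocal sectioning cannot separate the two surfaces at the edge.

Even with matched membranes, the subtraction removes any tension that spreads across those 10 µm. The remainder could reflect adhesion or contraction, and formin activity may increase when Arp2/3 is inhibited, so the contributions are not fixed shares.

I would drop the ratio and report edge and interior lifetimes separately, as lipid packing. Use a short z-stack to compare treatments at matched local thickness. Before attributing any edge signal to polymerisation, measure its baseline in cells whose actin dynamics have been acutely arrested with edge shape preserved, for example with jasplakinolide, latrunculin and Y-27632.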